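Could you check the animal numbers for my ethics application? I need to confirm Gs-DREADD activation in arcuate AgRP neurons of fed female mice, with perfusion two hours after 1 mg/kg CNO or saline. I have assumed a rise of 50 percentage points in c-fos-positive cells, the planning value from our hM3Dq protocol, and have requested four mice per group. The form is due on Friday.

Your expected c-fos difference should be near zero. Unlike Gq, Gs can phosphorylate CREB in these neurons without measurably inducing c-fos, so your design could condemn a working receptor.

Name the percentage of AgRP cells containing phosphorylated CREB as your primary outcome. Request a pilot to estimate its treatment difference, Δ, and between-mouse standard deviation, σ, followed by about 16(σ/Δ)² + 1 mice per group (80% power, two-sided α = 0.05). Retain c-fos as a secondary check, since few doses and times have been examined.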